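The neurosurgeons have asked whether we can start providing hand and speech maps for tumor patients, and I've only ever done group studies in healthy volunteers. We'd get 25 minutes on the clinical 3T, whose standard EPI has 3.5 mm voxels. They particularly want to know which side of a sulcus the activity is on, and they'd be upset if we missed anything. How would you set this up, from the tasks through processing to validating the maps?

I'd use short block designs, analyze each patient in native space, and pilot with a neuroradiologist under clinical governance before anyone operates on the maps. Tell the surgeons up front that fMRI can miss essential cortex and cannot replace stimulation mapping.

Rehearse with the patient beforehand, then use 20 s task and control blocks:

- Allow five minutes for a 1 mm T1 and a field map, taking FLAIR from the clinical study.
- Run finger tapping for four minutes, cycling through left, right and rest. Use fist clenching or passive movement for a weak hand.
- Run silent sentence completion and verb generation for four minutes each, against nonsense strings or symbols. Substitute story listening for poor readers.
- Spend three minutes on breath holds to check vascular reactivity, leaving five for instructions and repeats. Add lip movement if the tumor is near face motor cortex.

Ask your physicist for 2 to 2.5 mm voxels, with TR about 2 s and TE about 30 ms, using multiband if available. At 3.5 mm, one voxel can span both banks of a sulcus. If that is all you can get, report the side as uncertain where necessary, as you should around draining veins.

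Correct motion and distortion, register rigidly to the T1, and inspect alignment near the tumor. Produce both unsmoothed maps for localization and maps smoothed with a Gaussian of about 4 mm for sensitivity. Surface smoothing helps keep the banks separate, but only where segmentation is sound. At the same width it also tends to average fewer voxels and leave more noise, so keep the Gaussian maps for spotting weak activity. Avoid gray matter masks, which can erase activity near tumors. Show several thresholds, perhaps t of 2.5, 3.5 and 5, and flag areas of poor signal or reactivity, where absent activation is uninformative.

For validation, scan five to ten volunteers twice, checking repeatability, hand knob localization and language laterality. Then compare your first patients' maps with intraoperative stimulation, recording misses and distances. Check the orientation of the neuronavigation export, and watch live maps so you can repeat failed runs immediately.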